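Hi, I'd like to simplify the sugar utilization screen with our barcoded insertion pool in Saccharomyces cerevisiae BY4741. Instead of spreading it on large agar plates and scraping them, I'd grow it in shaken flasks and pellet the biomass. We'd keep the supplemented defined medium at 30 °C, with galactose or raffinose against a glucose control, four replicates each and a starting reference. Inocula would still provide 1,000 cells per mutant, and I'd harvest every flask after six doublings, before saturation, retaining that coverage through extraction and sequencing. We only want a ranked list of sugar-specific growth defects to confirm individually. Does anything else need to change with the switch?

Six doublings with 1,000 cells per mutant leave little room for bottlenecks or takeover by rare suppressors. A mutant growing at half the pool's rate falls about eightfold in relative abundance, which four replicates should readily resolve. Harvesting at equal doublings accounts for the different growth rates on each sugar, and the glucose comparison separates general sickness from specific defects. Shaking and stopping before saturation limit oxygen and nutrient depletion, while the unchanged supplements cover BY4741's auxotrophies.

The likeliest way for a clean, reproducible screen to mislead is through sharing of sugar between mutants. Raffinose is cleaved outside the cell membrane by invertase, releasing fructose that neighbors can use. In a flask dominated by competent cells, a mutant unable to make or secrete invertase can grow on that fructose and appear normal. Replication and coverage would not reveal the omission.

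What matters for the switch is whether the plates prevented this. Widely separated colonies could, but the existing screen also spreads 1,000 cells per mutant. For an illustrative pool of 5,000 mutants, that is five million cells. Even across several thousand square centimeters of agar, neighbors would start only a few tenths of a millimeter apart, a distance fructose diffuses in minutes, against a growth period of many hours. The plates therefore already allow extensive sharing. Mixing could alter its degree and shift some ranks, but weak detection of invertase defects belongs to both pooled formats, and keeping the agar would be unlikely to cure it.

Galactose is imported and metabolized inside the cell, so it presents no equivalent problem. Mutants unable to take up or grow on the low hexose supply from raffinose should also remain detectable. Since the goal is a ranked set of candidates rather than a complete inventory, modest differences between liquid and surface growth are acceptable, and the planned individual confirmation will remove spurious hits.

Switch to shaken flasks as described. Nothing else needs to change.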